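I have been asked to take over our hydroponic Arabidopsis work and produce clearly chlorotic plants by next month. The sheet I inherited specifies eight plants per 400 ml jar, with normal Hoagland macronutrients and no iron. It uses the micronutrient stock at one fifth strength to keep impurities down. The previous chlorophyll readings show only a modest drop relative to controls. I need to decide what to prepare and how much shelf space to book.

What stands out is that manganese and zinc have been cut twice, once by dilution and again by sharing. Concentration times volume divided by plant number puts each plant at one fortieth of the supply it would have alone in full-strength solution.

That matters because iron-hungry roots take up these metals through the induced uptake system, and their accumulation probably produces some of the yellowing I want. If I tried to squeeze out the last iron with more plants or less stock, I could end up with even greener leaves.

I will therefore book room for one plant per jar and restore all the micronutrients except iron. Four per jar is my fallback, since 100 ml each should still give clear symptoms. Sulphate stays as it is, and my iron-fed controls get identical spacing and change days.

I cannot predict the size of the improvement from the slim evidence available. I will run one, four and eight plants per jar first and measure chlorophyll in the new growth. If the single plants stay green, I will request leaf manganese, zinc and iron analysis.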